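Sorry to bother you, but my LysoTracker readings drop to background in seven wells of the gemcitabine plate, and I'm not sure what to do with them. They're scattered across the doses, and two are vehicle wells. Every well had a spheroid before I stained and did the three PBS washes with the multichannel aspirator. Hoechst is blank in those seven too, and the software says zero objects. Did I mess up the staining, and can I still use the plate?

Your staining is probably fine. Those seven spheroids were almost certainly aspirated during the washes, which is easily done and explains why both dyes are blank. Check in brightfield, and if any are just off-center or out of focus, reimage them.

You can still use the plate if the remaining spheroids look intact and you have enough vehicle wells and at least two, ideally three, replicates per dose. Record the empty wells as missing rather than zero, and repeat any depleted doses with fresh controls.

Next time, wash by hand, pipetting slowly against the wall and leaving about 50 µL behind. Let the spheroids settle between washes, and take a quick brightfield scan before and after to catch losses.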